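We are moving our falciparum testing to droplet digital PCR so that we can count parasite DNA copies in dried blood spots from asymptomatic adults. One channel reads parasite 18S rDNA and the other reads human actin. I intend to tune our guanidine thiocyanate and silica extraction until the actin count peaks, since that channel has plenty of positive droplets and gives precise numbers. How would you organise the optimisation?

Tune on the parasite channel. Maximising actin favours long incubations, yet overnight lysis in guanidine thiocyanate at 65 °C can raise human DNA recovery while cutting scarce parasite DNA thirtyfold or more. Droplets count only what survives extraction, so you could report a confident zero for an infected person.

Make your reference a one-hour lysis, shaken at 65 °C and followed immediately by binding, washing and elution. Prepare matched spots at about 2,000 parasites/mL. Extract at least three under the reference conditions and three under each alternative, keeping volumes equal and running duplicate reactions. Divide the alternative's parasite copies per microlitre by the reference value to obtain relative recovery. Reject changes that lower it, however much actin improves.

For routine work, include a blank and a low-density positive spot in each batch, and withhold negative calls if the positive fails. When time is short, leave the spots dry until morning. The evidence comes from one laboratory's qPCR work with cultured parasites, so confirm recovery with your droplet assay and field material.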